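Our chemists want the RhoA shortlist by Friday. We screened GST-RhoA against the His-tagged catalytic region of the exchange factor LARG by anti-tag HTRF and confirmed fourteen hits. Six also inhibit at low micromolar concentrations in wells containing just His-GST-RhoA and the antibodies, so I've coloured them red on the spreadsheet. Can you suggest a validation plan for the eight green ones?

Change the red rows to pending and plan for fourteen. Those wells contain RhoA, so your filter may be removing compounds precisely because they bind your target.

Before Friday, run dose responses on His-GST beside both existing assays. Bring His-GST-RhoA to the screen's signal level, then match His-GST to it in concentration, buffer and antibodies. From the 665/620 nm ratio R, compute percent inhibition as 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground), watching for changes in donor emission.

A row turns red if His-GST is inhibited at about the screening potency. Any of the six that spare it become candidate RhoA binders, however closely their other two curves agree. If the plate isn't ready, send them as provisional.

Next, measure binding to RhoA without GST by thermophoresis or SPR, including the hits clean in both controls. Follow with bait-normalised co-immunoprecipitation of endogenous RhoA and LARG, then a cellular RhoA activation assay. These checks matter because the pattern has little validation and could also reflect aggregated or unfolded RhoA.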